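Read quickly, a DNA profile of Arctic seawater can suggest more species of the diatom *Pseudo-nitzschia* than the sample holds. The supposedly genus-specific primers also copy DNA from a different cold-water diatom, whose product is a plausible size. Sequenced references are needed to tell which signals belong.

Immunologists can lose cells through a similar assumption. They routinely discard anything bearing the protein CD14 as a monocyte. In human liver, however, some highly active T cells carry it too, probably picked up from neighbouring cells, and are thrown out. In sea and liver alike, a trusted identifier has additional owners in a new place.

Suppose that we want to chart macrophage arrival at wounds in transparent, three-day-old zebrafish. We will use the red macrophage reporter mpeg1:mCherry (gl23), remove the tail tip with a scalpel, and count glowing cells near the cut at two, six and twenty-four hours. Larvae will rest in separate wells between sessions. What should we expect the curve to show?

A lone identifier is being applied to a changing crowd, and every newcomer that bears it will be entered under the same name. Red fluorescence serves here as the primers and CD14 did, and its additional owners are neutrophils, immune cells whose recruitment peaks around six hours. As with the diatoms, the error adds to the tally. The curve will run high at that point, making macrophages seem to gather earlier than they do.

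Because this line labels some neutrophils, breed it to the green neutrophil reporter mpx:GFP (i114). Count cells filled evenly with both colours as neutrophils, and plot red-only cells as macrophages. Expect about 14% of all labelled cells to be double-positive at six hours, but do not subtract that as a standard correction, since reporters with the colours exchanged give about 2%. Measure the overlap in your own fish at each of the three times.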